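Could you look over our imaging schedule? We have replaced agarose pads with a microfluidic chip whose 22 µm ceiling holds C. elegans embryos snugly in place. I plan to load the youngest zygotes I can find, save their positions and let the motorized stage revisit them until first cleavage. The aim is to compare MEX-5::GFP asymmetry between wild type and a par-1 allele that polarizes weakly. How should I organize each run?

Load older zygotes. Your ceiling squeezes embryos much as a coverslip does, and a weak mutant squeezed while establishing polarity may give erratic gradients. Wild type generally tolerates this, so sharing a chip does not control for it.

1. Prime the chip before dissecting, so that embryos can polarize in the uterus and be loaded promptly.
2. Note when each enters its trap, and stage it immediately in transmitted light.
3. Save its position only if the maternal pronucleus was already migrating, or the zygote was further along but not past nuclear envelope breakdown. Two visible pronuclei are insufficient, because they appear while polarity is still forming.
4. Skip younger or doubtful embryos in both strains before viewing GFP. Maturing in a trap does not qualify them.
5. At envelope breakdown, image the midplane. Subtract untagged-embryo background from the anterior and posterior means, then divide anterior by posterior.

This precaution comes from one par-1 mutant under coverslips. Check it in your chip by comparing the mean and spread of early-loaded and late-loaded embryos, all measured at breakdown.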